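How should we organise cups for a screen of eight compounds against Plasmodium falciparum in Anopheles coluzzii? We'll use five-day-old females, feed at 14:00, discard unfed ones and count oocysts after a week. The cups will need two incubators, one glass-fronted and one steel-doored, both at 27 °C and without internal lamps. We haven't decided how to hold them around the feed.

Your experiment will span two environments. Spaces with the same settings can differ in ways that affect the result, and synchronised feeding doesn't guarantee that those differences vanish.

The glass door admits room light and the steel one doesn't. Compounds behind glass could therefore look protective against controls behind steel, giving you false hits.

In this mosquito, darkness around the meal raises oocyst prevalence and intensity, for reasons still unknown. Keeping engorged females is no safeguard, since it happens with similar meal sizes. Give every cup three hours of darkness before feeding, foil during it, and about 18 hours in identical opaque containers, checking temperature and humidity inside. Then provide the same 12:12 cycle in both incubators, which means fitting timed lamps and covering the glass. Put controls and every compound in each.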